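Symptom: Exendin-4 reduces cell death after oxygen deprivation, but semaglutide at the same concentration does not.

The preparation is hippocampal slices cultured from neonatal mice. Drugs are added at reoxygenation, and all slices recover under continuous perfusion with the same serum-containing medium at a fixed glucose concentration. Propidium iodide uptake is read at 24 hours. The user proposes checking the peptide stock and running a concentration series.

Go ahead with both checks. In living pups with hypoxic-ischaemic injury, semaglutide can cause hypoglycaemia that may conceal protection, which calls for blood glucose readings and a lower dose with glucose support. These slices receive a fixed glucose supply from the perfusate, so that cannot happen here.

Verify the stock in a receptor cAMP assay, then test half-log concentration steps alongside vehicle and exendin-4. Include higher concentrations, because semaglutide binds serum albumin and its free concentration may be low. Score the images blind and treat each donor animal as one replicate.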